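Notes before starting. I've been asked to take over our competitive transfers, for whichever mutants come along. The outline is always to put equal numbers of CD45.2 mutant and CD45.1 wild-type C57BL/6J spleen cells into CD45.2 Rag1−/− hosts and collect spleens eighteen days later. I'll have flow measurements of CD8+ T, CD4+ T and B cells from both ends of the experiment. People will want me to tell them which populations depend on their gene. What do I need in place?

First I need to know what "no effect" looks like. With two wild-type donors in this assay, CD4+ T and B cells hold their ratio, but CD45.1 CD8+ cells end up severalfold more numerous than CD45.2 ones. The reason is unsettled. Judged against input alone, a harmless mutation would look like a neat CD8-specific defect.

I'll start with our own stocks, giving four or five sex-matched hosts 2–8 million cells each of a 1:1 wild-type mixture intravenously. For each host and each of the three populations:

L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)].

I'll leave out other lineages, since host CD45.2 cells would contaminate them.

If L sits near zero on repeat, input will do as our reference. If it moves, my first attempt at correction will be mutant mean L minus wild-type mean L, which assumes the effects multiply. I can't reuse an old baseline, because the bias runs from about twofold to tenfold. In that event, every experiment gets its own wild-type littermate group, matched for competitors, hosts, sex, dose and harvest day.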